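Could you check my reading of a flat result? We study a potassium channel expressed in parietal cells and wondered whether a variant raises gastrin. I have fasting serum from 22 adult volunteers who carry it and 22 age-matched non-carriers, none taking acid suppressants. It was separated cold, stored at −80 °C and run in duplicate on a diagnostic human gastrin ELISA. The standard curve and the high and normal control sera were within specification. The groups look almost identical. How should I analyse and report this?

You can analyse these values as they stand. A flat gastrin result deserves suspicion when a human kit has been used on mouse serum, because it may miss a real elevation and human standards cannot show that it recognises the mouse hormone. That situation calls for serum from mice known to have high gastrin. Your samples come from people, so the kit is measuring the hormone and serum it was validated for. Its routine controls passed, and you need no extra validation or second assay.

Check that duplicates agree and that readings lie within the reportable range. Average each person's duplicates and take natural logarithms. Calculate the fold change as exp(mean ln carriers − mean ln non-carriers). Obtain a Welch 95% confidence interval for the log difference, counting each volunteer once, and exponentiate both limits.

Report the geometric means, their ratio and its interval, with a plot of individual values. If the interval includes one, say that you detected no difference in fasting gastrin, and use the upper limit to state how large an increase remains compatible with the data.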